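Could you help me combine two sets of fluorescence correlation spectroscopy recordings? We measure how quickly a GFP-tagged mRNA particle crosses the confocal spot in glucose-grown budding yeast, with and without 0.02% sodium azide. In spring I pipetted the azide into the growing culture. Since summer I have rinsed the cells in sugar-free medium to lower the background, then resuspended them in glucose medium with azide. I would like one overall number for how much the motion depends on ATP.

The rinse you introduced in summer makes these two different treatments, so do not pool them. Expect direct addition to slow particles roughly twice as much, possibly because it acidifies the cytosol more. That estimate rests on limited tracking data, so check it on your instrument. Split one culture, run both deliveries alongside untreated and rinsed-then-refed controls, and record after 30 minutes. Report 1 − D(treated)/D(untreated) separately for each, with ATP, cytosolic pH and cell volume. If potassium sorbate titrated to the same cytosolic pH reproduces the slowing, you do not need ATP loss to explain it.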